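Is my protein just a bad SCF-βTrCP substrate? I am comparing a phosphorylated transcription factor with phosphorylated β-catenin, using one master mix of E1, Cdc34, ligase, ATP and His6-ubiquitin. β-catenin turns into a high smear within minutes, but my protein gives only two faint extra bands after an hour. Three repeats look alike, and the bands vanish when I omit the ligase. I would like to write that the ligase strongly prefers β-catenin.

Before writing that, run both proteins with untagged and His6-ubiquitin side by side, at equal concentrations and with everything else fixed. His6 on ubiquitin can suppress one substrate and spare another, so your β-catenin smear doesn't establish fairness. Compare initial ligase-dependent loss of each unmodified band. If only your factor improves, redo the ranking with untagged ubiquitin. If both improve similarly, suspect a general tag or stock defect. If neither does, check E2 choice, folding, binding and phosphorylation. How often this happens is unknown, but your faint bands already count as a positive.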